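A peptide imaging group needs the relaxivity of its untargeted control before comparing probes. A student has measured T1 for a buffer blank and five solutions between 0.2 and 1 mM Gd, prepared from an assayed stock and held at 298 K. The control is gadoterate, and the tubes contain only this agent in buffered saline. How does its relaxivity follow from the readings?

Relaxation rates add, so 1/T1 = 1/T1(buffer) + r1c. This is a straight line whenever each Gd contributes equally at every concentration. That condition can fail for peptide conjugates, which may self-associate and tumble more slowly as concentration rises. Gadoterate, however, is a small, hydrophilic chelate with no peptide, and it does not appreciably associate under these conditions. Its r1 is therefore constant, giving d(1/T1)/dc = r1. Fit 1/T1 in s⁻¹ against mM Gd, and report the slope with its uncertainty, medium, field and temperature.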